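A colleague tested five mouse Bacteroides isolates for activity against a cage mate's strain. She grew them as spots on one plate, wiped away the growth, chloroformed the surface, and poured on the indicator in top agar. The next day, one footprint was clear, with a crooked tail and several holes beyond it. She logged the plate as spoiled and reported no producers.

That verdict may discard real activity. Peptides that barely diffuse can apparently be washed across the surface during pouring, so a single producer can leave both a tail and faraway holes. Their location cannot establish which isolate was responsible. She should give all five isolates their own plates, include a plate without a producer, and look for repeated inhibition of any shape. Because the transport explanation is unproven, she should vary the pouring direction between replicates. Tails that turn with the flow support it, whereas similar holes without a producer suggest faulty top agar.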